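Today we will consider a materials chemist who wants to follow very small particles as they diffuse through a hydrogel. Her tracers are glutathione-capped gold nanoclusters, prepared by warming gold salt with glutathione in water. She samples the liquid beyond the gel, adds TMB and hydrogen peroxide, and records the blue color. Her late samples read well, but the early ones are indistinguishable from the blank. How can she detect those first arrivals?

You might suggest developing the color for longer, but the blank develops too. She needs more activity from each bit of gold, and the big lever is the pH during cluster growth. Left alone, her mixture sits around pH 2. Clusters grown at pH 10 oxidize TMB something like thirty times faster. Their mass and ligand content are much the same, so routine characterization would never alert her. Gold oxidation state or ligand bonding might explain the difference, though neither explanation is proven.

Here is what she should do. Into 14.72 mL of water she puts 2.00 mL of fresh 20 mM HAuCl₄, quickly followed by 3.00 mL of 20 mM reduced glutathione. Now comes the step to underline. Before any heating, she adds 280 µL of 1 M NaOH, measures the pH, and corrects it to about 10. She then stirs at 500 rpm and 70 °C for 24 hours, leaving out borohydride and ethanol, which yield poorer catalysts. She exchanges the product into phosphate-buffered saline three times on 10 kDa filters, spinning at 5,000 × g for 15 minutes, and passes it through a 0.22 µm filter. The cores should be around 1.7 nm across.

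Should the color reaction be alkaline as well? No, because activity already drops at neutrality. She reads at about pH 3 in TMB with 1 M peroxide, takes the initial linear slope at 652 nm, and subtracts the slope without clusters. If the trace bends early, she dilutes.

Support for this recipe is still narrow, and pH 10 may not be the optimum. She should therefore make a small batch without base and compare the two at equal gold. If the advantage is slight, she rechecks the growth pH and tries several NaOH doses. Finally, she calibrates in the liquid from her diffusion cell, where the practical gain may be smaller.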